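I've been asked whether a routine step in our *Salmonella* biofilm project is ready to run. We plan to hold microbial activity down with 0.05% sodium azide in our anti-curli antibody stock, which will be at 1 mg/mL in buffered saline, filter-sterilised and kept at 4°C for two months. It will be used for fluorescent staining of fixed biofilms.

We're trusting a little inhibitor without measuring what it leaves running, and a remainder can matter when its source is abundant. A vitamin B12 uptake plasmid can help bacteria that lack the polymerase meant to read it, possibly because stray transcription adds up over many copies. An established *Salmonella* biofilm can likewise stay responsive in preservative azide, and can take about 6% for 2 hours to silence.

But that trouble needs a living population whose response I'd mistake for passive chemistry. Here I only need to stop the odd contaminant multiplying in a cold, filtered solution, which is the textbook use of this dose.

It's ready. I'll add azide to 0.05%, filter into sterile tubes, label them and refrigerate.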